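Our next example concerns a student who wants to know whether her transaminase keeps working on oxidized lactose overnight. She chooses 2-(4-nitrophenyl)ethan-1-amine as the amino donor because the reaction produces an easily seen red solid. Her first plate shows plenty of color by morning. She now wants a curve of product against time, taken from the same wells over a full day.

Your instinct may be to stir up the solid before measuring, but an opaque slurry gives only a rough answer. Let the seal catch it instead. She should cover the wells with clear adhesive film and shake the plate with the film facing the floor. The solid then forms a transparent red layer whose absorbance she can calibrate. At every time point, she rights the plate, reads at 440 nm through the attached film, and turns it over again. Why must she keep the original seal? It holds all the color collected so far.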